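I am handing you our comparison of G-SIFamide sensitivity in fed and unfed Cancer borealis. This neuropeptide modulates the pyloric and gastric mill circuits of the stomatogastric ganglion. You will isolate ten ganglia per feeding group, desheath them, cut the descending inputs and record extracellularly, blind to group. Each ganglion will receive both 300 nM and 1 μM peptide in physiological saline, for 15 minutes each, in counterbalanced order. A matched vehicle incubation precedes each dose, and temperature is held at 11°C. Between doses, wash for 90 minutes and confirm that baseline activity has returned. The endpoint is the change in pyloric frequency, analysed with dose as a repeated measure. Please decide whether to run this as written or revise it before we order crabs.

Let's start with what has to survive the dissection. This comparison depends on feeding leaving a trace in the ganglion after hours in saline. Suppose it doesn't. Circulating hormones could alter the peptide response only while present, so removing the hemolymph would make fed and unfed ganglia look alike. That is plausible, since I know this ganglion sits inside an artery and responds to many hormones.

Would that spoil your experiment, though? You are cutting descending inputs and using defined saline, which asks whether the ganglion's own sensitivity differs. Changes in receptors or channels can last for hours, so that is a reasonable question. Adding hemolymph would test something else and introduce variation between donors. A null result here would simply mean that no retained difference was detected.

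The other thing we could be taking on trust is that recovered baseline means recovered sensitivity. Receptors might remain desensitized after the rhythm looks normal, shrinking the second response. But ninety minutes is a generous wash for a fifteen-minute exposure, and peptide effects in this preparation are, as background knowledge, generally reversible. Order is also counterbalanced, so carryover should not masquerade as a simple feeding effect, and the first applications remain free of it. I see no grounds for doubling the animals to give each only one dose.

Could the endpoint mislead us? The peptide may recruit a gastric mill rhythm, which in turn modulates pyloric timing. That would still be part of the circuit's response, and you aren't claiming to measure receptor affinity. Temperature would be a serious influence on frequency, but it is fixed, while the vehicle periods cover handling and drift, and blinding covers scoring. Ten per group could miss a subtle difference, although it is a sensible size for finding a substantial one.

None of these possibilities gives me a convincing reason to change the design, and I am fairly confident it will yield an interpretable comparison. Order the crabs and run it as written.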